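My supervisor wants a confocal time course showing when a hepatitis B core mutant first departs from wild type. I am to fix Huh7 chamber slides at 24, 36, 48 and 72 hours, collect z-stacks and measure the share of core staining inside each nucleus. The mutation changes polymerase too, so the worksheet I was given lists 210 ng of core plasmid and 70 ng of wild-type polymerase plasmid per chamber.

Seventy over 210 is one-third, which is more polymerase than I want. It tends to bias core toward the cytoplasm, so a small early difference could disappear and I would date the onset too late. Optical sectioning cannot correct a real change in where the protein sits.

One-fifth of 210 ng is 42 ng, and I should start beneath that. I'll use 30 ng, plus 40 ng of empty vector to preserve the total. Since the evidence behind that fraction is thin, I'll first compare 0, 7.5, 15 and 30 ng at constant core and total DNA, and choose a smaller amount if polymerase reduces nuclear signal.

Wild type needs its own complete time course, at a few doses. It can start out nuclear and move outward as expression climbs, so a mutant that merely accumulates slowly could look like a trafficking mutant. At each time I'll pair equal doses, stain with the same antibody and blot sister cultures to compare core levels. A parallel series without polymerase will tell me whether the direction of the difference holds.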